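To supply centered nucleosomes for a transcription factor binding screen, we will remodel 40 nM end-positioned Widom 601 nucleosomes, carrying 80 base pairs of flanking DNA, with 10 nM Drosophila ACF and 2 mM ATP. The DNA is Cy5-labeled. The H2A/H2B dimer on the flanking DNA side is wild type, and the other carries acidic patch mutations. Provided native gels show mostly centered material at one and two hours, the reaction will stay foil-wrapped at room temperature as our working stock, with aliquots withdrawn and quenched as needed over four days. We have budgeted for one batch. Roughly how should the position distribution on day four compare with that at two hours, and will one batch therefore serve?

It helps to remember why ACF normally centers a nucleosome. It pulls DNA in from either side, working faster on the side with the longer flank. Near the middle, the two rates match. The nucleosome keeps moving, but its average position stays put because the opposing movements balance.

Our nucleosome has unequal sides. Efficient sliding depends on the acidic patch on the side where DNA enters. The wild-type dimer faces the long flank, so movement toward the center should be brisk, while movement back depends on the mutant face and should be weak. At the center, with about 40 base pairs on each side, forward movement has slowed because the flank is shorter, but it probably still exceeds the return rate. Gels at one and two hours could therefore look alike while the population creeps onward.

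Now compare the histories of two aliquots. Both are quenched identically, but the day-four sample has spent nearly fifty times longer with enzyme and ATP. Could the fuel run out first? Even at 100 ATP per enzyme per minute, consuming 2 mM would take over a day. ACF may lose activity sooner, but we cannot count on it stopping just when the position suits us. Nor would stopping undo the drift, since spontaneous sliding is slow at room temperature. The foil protects Cy5 adequately, and nucleosomes generally keep for days, so continued remodeling is the main risk.

I expect the day-four stock to be less centered, shifted toward the opposite DNA end. I am fairly confident of the direction, less so of the extent. One batch should serve if you stop all of it at two hours, when it is centered, with EDTA in excess over magnesium, and keep it at 4 °C for the screen.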